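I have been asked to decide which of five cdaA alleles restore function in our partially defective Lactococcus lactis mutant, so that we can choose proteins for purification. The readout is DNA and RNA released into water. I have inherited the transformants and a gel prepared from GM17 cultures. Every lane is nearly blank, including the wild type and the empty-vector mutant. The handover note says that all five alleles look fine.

I cannot score restoration until the empty-vector mutant lyses. GM17 can leave low-c-di-AMP cells fairly stable in water, so a dead allele could pass this test. The likely reason is that growth conditions set the turgor cells bring to the shock, although that is unproven.

I will keep GM17 for starters and dilute them 1:100 into glucose-yeast extract broth without NaCl. A liter takes 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4. At OD600 0.5, I will pellet 1.5 mL, wash in phosphate-magnesium buffer and then a tenfold dilution of it, and resuspend in 100 µL water. Within a minute I will spin again, then load 20 µL of supernatant.

The two controls go first, because the evidence for this medium effect is narrow. I need the empty-vector lane clearly brighter than the wild type, and an extra empty-vector culture grown with 0.2 M NaCl should be dimmer again. Only then will I count a faint lane from an unsalted transformant as grounds for purifying its protein.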